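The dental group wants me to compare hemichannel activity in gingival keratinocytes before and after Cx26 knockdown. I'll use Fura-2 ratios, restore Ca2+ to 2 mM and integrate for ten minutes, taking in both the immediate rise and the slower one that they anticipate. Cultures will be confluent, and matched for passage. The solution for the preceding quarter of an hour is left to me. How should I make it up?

Uneven dye loading is the standard objection, and taking ratios largely removes it.

I'm more interested in the slower rise, which suggests that I'll be measuring a consequence of transport as well as transport itself. A consequence needs cells that are fit to produce it. If I drive the conditioning step as hard as possible to favour the transport, I may silence the part that makes it easy to see.

With a nearly Ca2+-free solution, control cells might give only their immediate rise. Knockdown would then have little area to remove, and I could tell the group that Cx26 hardly contributes when I had merely blunted the assay.

For gingival cells and this dye, that is only a suspicion. What is known, from one keratinocyte line imaged with GCaMP6s, is that a delayed wave carries most of the integral, and that preincubating at 20 µM in place of 60 µM abolishes it. The wave may be store release and the deprivation may drain the stores, but neither is established.

I'll therefore make up the solution to protect the slow phase, accepting less than maximal opening. Using control cells, I'll test 30, 60 and 120 µM Ca2+ for 15 minutes at room temperature, with and without a hemichannel blocker. The concentration that keeps both rises and best distinguishes blocked cultures will be the one I use for both arms of the knockdown.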